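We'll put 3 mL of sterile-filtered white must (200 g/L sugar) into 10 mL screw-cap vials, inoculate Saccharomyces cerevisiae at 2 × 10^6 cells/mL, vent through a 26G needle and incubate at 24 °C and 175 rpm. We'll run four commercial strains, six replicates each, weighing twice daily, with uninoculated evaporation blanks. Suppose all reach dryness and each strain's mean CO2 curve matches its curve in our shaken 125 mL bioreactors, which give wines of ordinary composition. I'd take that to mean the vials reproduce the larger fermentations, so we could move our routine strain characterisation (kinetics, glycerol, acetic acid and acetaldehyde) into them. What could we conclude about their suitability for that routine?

Matching CO2 curves and complete fermentation would be good evidence that the vials reproduce the main flow of sugar. Each holds 0.6 g of sugar and should lose nearly 0.3 g as CO2, which is easily weighed, and the blanks account for background evaporation. The question is whether the minor products must also match.

Acetaldehyde is volatile, so escape is the first concern. However, both vessels generate about 50 mL of CO2 per millilitre of must, so stripping should be similar. Glycerol is effectively involatile, and little acetic acid would leave this way.

These compounds can also be made or consumed, and that depends on oxygen. The 7 mL headspace initially holds about 2 mg, equivalent to over 600 mg per litre of must. Fermentation will flush much of it out, but shaking makes it available during early growth, when it can alter glycerol and acetate production.

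More seriously, the protective outflow stops as the sugar runs out. For a needle with a bore of about 0.25 mm and a length of 1 to 2 cm, diffusion could exchange much of the headspace within a day or two. That could admit on the order of a milligram of oxygen daily above just 3 mL of shaken wine full of yeast, which can oxidise ethanol to acetaldehyde and onward to acetate. The larger vessels probably receive much less per millilitre, and their ordinary wines say nothing about exposure in the vials.

Would weighing reveal this? Converting just 0.1% of roughly 95 g/L ethanol adds about 90 mg/L acetaldehyde, enough to double or triple an ordinary concentration. That is under 0.3 mg per vial, and the reaction releases no CO2. The curves could therefore match while the wines differ substantially. Strain rankings could also shift, since early finishers would be exposed for longest before a common harvest.

The result would support moving kinetics into the vials for these strains, but would leave the metabolites unvalidated, with inflated acetaldehyde the leading risk, although some labs see that effect in small shaken vials and others do not. I recommend keeping those measurements in the bioreactors until all three have been compared directly between formats, sampling each strain promptly at dryness, and transferring only those that agree.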